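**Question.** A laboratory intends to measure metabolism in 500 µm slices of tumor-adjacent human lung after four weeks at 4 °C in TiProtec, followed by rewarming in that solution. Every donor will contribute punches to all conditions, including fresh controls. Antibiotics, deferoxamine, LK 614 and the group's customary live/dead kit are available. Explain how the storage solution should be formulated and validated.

**Model answer.** Donor variation is the obvious concern, but each donor serves as their own control.

The weaker point is the temptation to certify performance from appearance. Outward form can survive the loss of more demanding processes, making protection seem better than it is. In ageing mutant flies, for example, stained nerve branches can remain full length while their synapses deteriorate.

Here the kit would show roughly 60% of fresh viability with or without the iron chelators. Since these protect other tissues, the laboratory would probably include them and unknowingly sacrifice most of the remaining metabolism.

Both chelators should be omitted. As a matter of observation, with no proven mechanism, they leave activity unaffected at 14 days but about fivefold lower at 28. Store 4 mm punches in 500 µL of chelator-free TiProtec with 1% penicillin/streptomycin. Validate it against the supplemented version on day 28, with three hours of rewarming at 37 °C and a two-hour Alamar Blue assay. Expect the chelator-free punches to keep about half their fresh activity.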